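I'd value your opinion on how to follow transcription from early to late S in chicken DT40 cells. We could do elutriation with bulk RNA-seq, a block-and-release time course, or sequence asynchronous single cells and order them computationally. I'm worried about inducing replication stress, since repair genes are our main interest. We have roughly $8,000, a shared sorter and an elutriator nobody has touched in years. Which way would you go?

I would go with elutriation and bulk RNA-seq, provided the elutriator passes a trial run. DT40 cells elutriate well, size separation needs no drugs, and bulk libraries give you the depth to see modest changes in repair genes. Skip block and release, since thymidine, hydroxyurea and aphidicolin all cause the stress you want to avoid.

Give the instrument two weeks and a spending limit of about $1,500. Have the rotor inspected, check the seals and tubing, and run buffer through to find leaks and bubbles. Then load roughly 200 million cells from a culture below a million per mL, hold rotor speed constant and raise the flow in small steps, collecting 8 to 10 fractions. Take starting settings from a DT40 protocol for your rotor and chamber, and check each fraction's DNA content by flow.

Choose five fractions covering G1, early, mid and late S, and G2/M, from four independent cultures. Add an unfractionated control from each, held in the same buffer for the same time. Those 24 stranded libraries at 25 to 30 million reads should cost roughly $4,000 to $6,000. Use ribosomal depletion validated for chicken, because intronic reads follow ongoing transcription more closely than mature mRNA does.

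If the elutriator fails or the S fractions overlap too much, sort by DNA content and keep the same bulk design. Fix in cold methanol, stain with DAPI in RNase-free buffer with inhibitor, and collect about 100,000 cells per gate. Fixing first prevents a response to the dye or sorting, but check RNA integrity in a pilot. Single-cell sequencing is better only if variation between cells matters, since many repair transcripts are sparsely detected and your budget would allow little replication. Human or mouse markers of S-phase progression may also transfer poorly to DT40, so you would want to check the order against recorded DNA content, or derive your own markers against the fraction of the genome replicated, using DNA and RNA from the same cells.

Before making libraries, blot spare cells for phospho-Chk1 alongside a hydroxyurea-treated positive control. That gives you direct evidence on handling stress, and is easier to interpret than gamma-H2AX, which rises in normal S phase.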